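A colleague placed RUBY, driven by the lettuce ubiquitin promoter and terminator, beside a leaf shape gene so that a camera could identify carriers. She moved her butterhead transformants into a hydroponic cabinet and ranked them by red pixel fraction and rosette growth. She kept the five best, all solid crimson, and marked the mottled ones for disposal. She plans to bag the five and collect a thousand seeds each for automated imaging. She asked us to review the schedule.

The schedule needs a pollen source. Her camera has selected the plants least likely to self, and their growth scores offer no reassurance. Solid red lettuce with this cassette may be vigorous, with yellow pollen, and still give just 0–50 seeds. It accepts wild-type pollen but performs poorly as a father, which points to male sterility. Her five bags might hold 250 seeds altogether, and some could be empty.

She should start successive sowings of wild type now. As soon as the first crimson plant flowers, she should wipe wild-type pollen over its stigmas, tag the treated heads, and collect them roughly two weeks later. Untreated heads can self. Even then, she should expect tens of offspring per line and book the imager only after counting filled seed.

To finish with five lines, she should raise at least ten. The mottled plants should stay, as they are usually fertile and can produce solid red progeny.

Since color is only her marker, the better construct would use the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. That weaker pairing gives pink plants that generally seed. The 35S promoter silences too often in lettuce to be a good substitute.

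At imaging, she should compare each family's pigmented share with 1 − (1/2)^k for crosses or 1 − (1/4)^k for selfs, where k counts unlinked insertions. Telling one locus from two takes about 40–50 crossed seedlings. The software must accept pink as a carrier and flag mottling as probable silencing. Surplus greens call for genotyping.

Homozygotes need confirmation in the following generation, and she may have to settle for hemizygotes. With a harmless single insertion, n red selfed offspring lack one with probability (2/3)^n.

These expectations rest on limited material, so she should log survival and seed set in her cabinet.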